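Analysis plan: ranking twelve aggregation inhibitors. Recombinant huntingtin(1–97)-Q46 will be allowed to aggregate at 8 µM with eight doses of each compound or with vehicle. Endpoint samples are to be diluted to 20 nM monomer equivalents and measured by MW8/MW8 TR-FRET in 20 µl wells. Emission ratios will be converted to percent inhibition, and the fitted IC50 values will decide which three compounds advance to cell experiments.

The proposed 20 nM is below the roughly 40 nM that this assay needs to detect these aggregates. Even vehicle wells would be blank, so percent inhibition would be noise divided by noise. The measurement is therefore amended as follows.

1. Endpoints will be diluted fourfold, and 10 µl combined with 10 µl of mix holding 3.3 ng MW8-terbium and 33 ng MW8-d2. This gives 1 µM, to be read after one hour at room temperature.
2. Vehicle aggregates will be titrated twofold from 2 µM to below 10 nM, in replicate, beside buffer, uncleaved fusion protein and cleaved Q16. The threshold will be the blank mean plus three standard deviations. If 1 µM lies beyond the proportional range, all samples will be read at a concentration high within that range.
3. Inhibition will be calculated as 100 × [1 − (sample − blank)/(vehicle − blank)].
4. The smallest remainder to be quantified must stay several times above the limit. At 1 µM, 80% inhibition leaves 200 nM, which qualifies.

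We will fit IC50 values to the quantifiable doses and advance the three most potent compounds.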